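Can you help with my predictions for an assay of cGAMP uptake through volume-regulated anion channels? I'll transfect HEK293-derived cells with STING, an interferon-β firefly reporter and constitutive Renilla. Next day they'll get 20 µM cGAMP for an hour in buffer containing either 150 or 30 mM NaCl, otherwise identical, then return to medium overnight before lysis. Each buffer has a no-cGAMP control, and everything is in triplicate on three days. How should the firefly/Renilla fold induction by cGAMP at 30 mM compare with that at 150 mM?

The firefly signal reports STING-driven transcription, and so depends on how much cGAMP reaches the cytosol. Being doubly charged, cGAMP crosses membranes poorly. Lowering NaCl from 150 to 30 mM removes roughly 220 mOsm, swelling the cells and lowering their internal ionic strength. This opens the LRRC8 channels that HEK293 cells express, which are mostly closed in isotonic buffer.

Membrane leaks could produce the same signal. To dominate, however, they would have to admit cGAMP into many cells that then survive and make luciferase overnight. Swelling cells draw on spare membrane and regulate their volume, while those that rupture contribute little to either luciferase. The shock is strong, so some leakage is possible, but the open channels are the likelier main route. Raw Renilla counts will reveal substantial cell loss.

Osmotic stress could also affect the reporters directly, but overnight recovery and each buffer's own no-cGAMP control largely account for that. Excess transfected STING can raise the baseline and compress both inductions, although it should not reverse their order. If swelling opened no route for cGAMP, the two fold inductions would be similar.

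Fold induction should therefore be clearly higher at 30 mM than at 150 mM NaCl, perhaps severalfold as a rough estimate. The 150 mM response should be small, reflecting basal channel activity and other importers. Loss of the hypotonic enhancement in LRRC8A-knockout cells would confirm that the channels carry the extra uptake.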